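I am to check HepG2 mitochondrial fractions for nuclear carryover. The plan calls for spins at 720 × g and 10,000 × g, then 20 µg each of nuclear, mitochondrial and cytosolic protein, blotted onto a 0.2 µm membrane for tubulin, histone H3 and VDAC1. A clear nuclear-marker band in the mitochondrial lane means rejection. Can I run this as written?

One protein will speak for a whole compartment, which goes wrong if it also lives somewhere unexamined. I remember that a histone-mark rule for finding enhancer proteins also picks up some Polycomb proteins, which really sit around repressed promoters.

For that to happen to me, my nuclear marker would need a mitochondrial pool. The transcription factors c-Jun and Jun-D have one in HepG2, so either could make me discard clean material. But this plan uses H3, a structural chromatin protein that is undetectable in clean mitochondrial fractions from these very cells. A clear band will mean carryover.

I'll run it unchanged. With H3 strong in the nuclear lane, I'll accept mitochondria showing enriched VDAC1, faint tubulin and no more than a trace of H3.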